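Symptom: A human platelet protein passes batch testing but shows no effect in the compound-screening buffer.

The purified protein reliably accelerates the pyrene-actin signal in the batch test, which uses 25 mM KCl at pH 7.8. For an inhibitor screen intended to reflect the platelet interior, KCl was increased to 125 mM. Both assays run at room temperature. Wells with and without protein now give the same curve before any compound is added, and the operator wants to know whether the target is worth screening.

Such curves can arise when a buffer copies the cell's salt but keeps the bench's temperature and pH. Added ions screen binding, and the warmth and neutrality that would favor actin assembly are missing. A functional protein can then appear inert.

Before dropping the target, reset all three variables. Use 100 mM KCl at 37 °C, with MOPS brought to pH 7.0 at that temperature. Prewarm the plate and reagents, and verify the temperature in a spare well. Start with 1.5–2.5 µM actin, lowering it if assembly begins too quickly to capture the lag. Titrate the protein and calculate maximum slope with protein divided by maximum slope without it. Run the low-salt batch test on the same aliquot that day.

If both assays fail, suspect the aliquot. If the warm ratio clearly exceeds one, raise KCl gradually toward 150 mM and screen where a usable signal remains. If only the batch test works, the salt sensitivity may be real. This kind of recovery is known for activated talin-vinculin and may not extend to your protein.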